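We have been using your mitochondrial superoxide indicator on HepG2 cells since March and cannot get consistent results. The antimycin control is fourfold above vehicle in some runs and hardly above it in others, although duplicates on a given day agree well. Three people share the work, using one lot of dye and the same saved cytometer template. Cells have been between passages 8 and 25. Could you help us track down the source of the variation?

The likeliest source is dye handling or loading that differs between runs, since good duplicates point to something shared by the whole day's samples. Start by listing the raw vehicle and antimycin medians for past runs alongside operator, stock age, passage and confluence. High vehicle values in poor runs suggest oxidized dye, overloading or stressed cells. Normal vehicle values with a weak response point toward the antimycin or culture condition.

The indicator oxidizes in solution, so use a fresh vial or single-use aliquots in anhydrous DMSO, stored dark at -20°C, and dilute immediately before use. Agree on one protocol, such as 1 to 2.5 µM for 20 minutes at 37°C in HBSS, followed by a wash and 30 minutes of 10 µM antimycin. Fix the interval before acquisition too, and aliquot the antimycin.

HepG2 cells also clump and change metabolically with density. Seed a fixed number, feed the day before, assay at about 70% confluence and gate on live singlets. Check the cytometer with beads, since a saved template does not guarantee constant sensitivity.

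For the quickest test, have all three people stain cells from one flask on the same day, comparing their usual reagents with fresh ones. Differences between people implicate technique, while rescue by fresh reagents implicates storage. If everyone agrees, compare an early-passage thaw with your oldest culture.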